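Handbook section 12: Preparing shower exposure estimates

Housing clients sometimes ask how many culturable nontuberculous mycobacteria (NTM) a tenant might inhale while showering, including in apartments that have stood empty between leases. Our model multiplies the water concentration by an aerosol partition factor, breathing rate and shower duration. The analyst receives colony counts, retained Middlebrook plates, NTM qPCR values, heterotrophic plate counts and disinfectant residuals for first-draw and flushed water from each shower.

These counts come from water treated with 0.04% cetylpyridinium chloride for 30 minutes and plated without antibiotics. Some competitors survive, so stagnant, bacteria-rich water can overstate recovered NTM tenfold or more. The dose inherits that error.

1. Screen heterotrophic counts first, because thousands of CFU/mL suggest poor selectivity. This guide is unvalidated. High qPCR offers no assurance, since vacancy can increase NTM and competitors alike.
2. Subculture a random 10% or more of colonies, so picks represent the plate. Take more when NTM are uncommon.
3. Identify them by MALDI-TOF with a mycobacterial library and positive control, bead beating to break the tough walls. Log failed subcultures separately, and sequence or acid-fast stain unknowns, which may not be NTM.
4. Enter presumptive CFU/L × (NTM isolates ÷ isolates analyzed) into the model. Use each sample's own fraction, because shares range from below a tenth to nearly all.
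5. List both concentrations and the number analyzed, so clients can judge precision.
6. Label low adjusted counts with high qPCR as compromised and show both, because masked NTM could make the dose falsely reassuring.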